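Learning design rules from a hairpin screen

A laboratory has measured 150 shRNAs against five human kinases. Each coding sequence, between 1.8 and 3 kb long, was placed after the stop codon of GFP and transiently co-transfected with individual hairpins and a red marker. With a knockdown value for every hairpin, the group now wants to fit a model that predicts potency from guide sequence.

The training values need attention before any model is fitted. Inserts this long can understate knockdown, and sites far from the GFP junction tend to look weaker. A model may therefore attribute to guide sequence what really reflects reporter position.

Plot knockdown against distance from the junction, then remeasure on separate reporters, each carrying about 400–650 bp of native, sense sequence directly after the GFP stop codon. Pair each hairpin with its own fragment and the red marker, and give every fragment empty-vector and non-targeting controls.

At 48 hours, obtain green and red indices, G and R, by multiplying the percentage of positive cells by their geometric mean fluorescence. Percentage knockdown is 100 × [1 − (G/G₀)/(R/R₀)], where zero denotes that fragment's empty-vector control. Train on these values, flagging hairpins whose R/R₀ is far from one.

Adding distance as a covariate cannot replace remeasurement, because the trend is too scattered to correct individual values. The fragment size itself rests on limited evidence, so check a selection of hairpins against native transcripts.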